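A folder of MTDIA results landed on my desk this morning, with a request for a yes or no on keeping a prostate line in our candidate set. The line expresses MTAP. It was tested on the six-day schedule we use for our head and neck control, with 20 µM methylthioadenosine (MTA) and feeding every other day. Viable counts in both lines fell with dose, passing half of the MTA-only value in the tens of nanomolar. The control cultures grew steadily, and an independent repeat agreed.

A prostate line on a borrowed schedule makes me stop and think. That arrangement causes trouble when the curve comes back flat and someone calls the cells resistant. Some lines withstand MTAP inhibition for the first week, possibly by producing more of the enzyme, yet prove highly sensitive by day 12. Before rejecting such a line or making it a negative comparator, I would need the full 12 days or so with MTA supplied.

Here, though, the prostate counts already cross the halfway mark at nanomolar doses. The exposure was evidently long enough to reveal a response. The comparison is against growing MTA-only cultures, so the supplement alone does not account for the effect, and the repeat supports it. Longer treatment might lower the IC50 further, but I have only been asked whether the line stays, and a lower value would give the same answer.

My answer is yes, on the data in hand. I will report the IC50 as a six-day value at 20 µM MTA and move the line forward.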